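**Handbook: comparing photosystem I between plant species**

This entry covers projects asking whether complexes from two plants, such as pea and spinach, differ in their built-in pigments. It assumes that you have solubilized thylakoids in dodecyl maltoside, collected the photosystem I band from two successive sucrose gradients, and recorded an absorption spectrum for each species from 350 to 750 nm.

Repurify both samples before interpreting differences at 350–520 nm, where unequal leftovers of loose carotenoid can imitate a species difference.

1. Run both on fresh, parallel gradients in mild detergent, because harsh treatment strips integral pigments.
2. Remeasure equivalent bands, scaling by chlorophyll count over 550–750 nm area to cancel concentration.
3. Overlay the earlier and later difference spectra, because losing loose carotenoid changes the blue region while sparing the red.
4. Assign only enduring features to integral pigments. Three gradients are unproven for plants, so repeat if a signal is still fading.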